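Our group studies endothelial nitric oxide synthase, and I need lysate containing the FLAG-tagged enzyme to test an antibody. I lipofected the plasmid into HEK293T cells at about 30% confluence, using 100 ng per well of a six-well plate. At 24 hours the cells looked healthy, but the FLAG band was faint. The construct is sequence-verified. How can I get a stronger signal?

Optimize the lipofection in the ordinary way. In primary endothelial or smooth muscle cells, plasmid sensing through cGAS–STING appears to suppress expression, and a temporary TBK1/IKKε inhibitor helps. Your protein is endothelial, but your host is HEK293T, which lacks a working cGAS–STING pathway, so the inhibitor is unnecessary. Your cultures were sparse and received very little DNA. Transfect at 70–90% confluence with about 2.5 µg per well, scale the lipid as the manufacturer directs, and harvest at 48 hours. Include a GFP well to check delivery.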